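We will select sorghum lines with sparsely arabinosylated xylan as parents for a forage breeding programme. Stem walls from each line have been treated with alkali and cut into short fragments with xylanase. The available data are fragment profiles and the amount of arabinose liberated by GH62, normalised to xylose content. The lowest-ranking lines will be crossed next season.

Before ranking, we will digest matched aliquots separately with GH62 and GH51, including undigested and isolated-arabinose controls. Even prolonged, excess GH62 can miss arabinose whose neighbouring xylose bears arabinose or glucuronic acid, so lines with clustered substitutions could falsely appear sparse. GH51 can remove those residues. We will rank uncapped arabinose by GH51 release and treat its excess over GH62 release as a sign of clustering. Because evidence is limited and mixed across laboratories, we will first verify both enzymes on known isolated and adjacent substitutions.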